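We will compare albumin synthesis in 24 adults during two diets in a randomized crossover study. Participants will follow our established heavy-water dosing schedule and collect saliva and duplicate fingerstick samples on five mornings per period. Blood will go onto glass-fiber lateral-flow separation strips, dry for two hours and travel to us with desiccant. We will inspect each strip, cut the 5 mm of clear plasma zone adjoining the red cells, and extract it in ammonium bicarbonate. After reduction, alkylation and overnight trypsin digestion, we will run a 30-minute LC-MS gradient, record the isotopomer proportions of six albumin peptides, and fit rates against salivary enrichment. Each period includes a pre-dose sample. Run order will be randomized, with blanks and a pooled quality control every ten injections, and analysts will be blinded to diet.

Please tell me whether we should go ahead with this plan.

The feature that most protects this design is that the rate comes from isotopomer proportions within each peptide. Separation strips can distribute proteins unevenly, and the plasma next to the red cells may vary in concentration with hematocrit and drop size. That would matter for measuring how much albumin is present. Labeled and unlabeled albumin should migrate and extract alike, however, so variable recovery changes signal strength without changing the proportions. Albumin is also abundant enough that 5 mm of strip should supply far more than the instrument needs.

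Slight hemolysis at that boundary would add hemoglobin peptides, but red cells carry no meaningful pool of old albumin to dilute the label. A coeluting ion, or a bovine albumin coating if the strip had one, could distort an individual peptide. It is unlikely to distort all six equally, so disagreement among them should expose it. Deamidation during shipping or digestion could mimic a heavier isotopomer, but deamidated forms usually separate on the column, and the pre-dose samples show whether the starting pattern is as expected. Drying and extraction will not wash out the label, because the deuterium being measured is bound to carbon.

Carryover is the most plausible biological concern, since albumin has a half-life of nearly three weeks and some label will probably persist into the second period. The pre-dose sample in each period gives the fit its true starting point, while saliva tracks the precursor enrichment each person actually reaches. Five mornings should define the rise adequately under an established dosing schedule. Randomized injections, pooled controls and blinding leave little room for instrument drift or analyst judgment to masquerade as a diet effect.

I see no likely failure that the design leaves uncovered, and I would go ahead with the plan as written.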